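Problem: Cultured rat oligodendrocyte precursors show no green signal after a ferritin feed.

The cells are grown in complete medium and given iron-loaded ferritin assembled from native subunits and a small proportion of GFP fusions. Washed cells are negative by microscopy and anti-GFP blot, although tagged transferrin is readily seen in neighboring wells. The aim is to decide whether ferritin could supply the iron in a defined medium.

Possible causes: Divide tags per particle by iron atoms per particle. Sparsely tagged ferritin comes out near 1:1,000, so it can deliver as much iron as transferrin with around a thousandth of the signal. The fusion may also interfere with receptor contact. A blank image cannot distinguish either possibility from a true negative.

Remedy: Ask whether untagged ferritin corrects an iron deficit.

1. Deplete the cells of iron, then verify that endocytosis still works. Cells kept in complete medium have no deficit to correct.
2. Validate a marker such as transferrin receptor mRNA, which drops as iron returns.
3. In medium lacking serum and transferrin, compare loaded ferritin, iron-free ferritin, denatured loaded ferritin, matched free iron, and buffer. Use iron-loaded transferrin in separate positive-control wells.
4. Measure the marker, starting at 24–48 hours.
5. Repeat with the cells' own transferrin knocked down, and separately with trafficking impaired, which should hinder recovery.

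Interpretation: Transferrin-independent recovery that is strongest with intact loaded ferritin supports it as an iron source. The route of entry remains unproven.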